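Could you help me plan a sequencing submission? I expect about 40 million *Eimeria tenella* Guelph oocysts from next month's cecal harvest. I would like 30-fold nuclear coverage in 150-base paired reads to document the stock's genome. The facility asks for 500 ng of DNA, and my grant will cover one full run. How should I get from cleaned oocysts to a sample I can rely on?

Build in five weeks of storage. Fresh cecal oocysts can meet the 500 ng requirement yet produce very few parasite reads. A run capable of 30-fold coverage at five weeks might give around threefold if you extract just after sporulation.

Keep the cleaned suspension agitated at 21 °C in 2% w/v potassium dichromate throughout. Afterward, wash it thoroughly, beat it with 0.5 mm glass beads for three 30-second bursts at 6000 rpm, and purify the DNA.

Is this certain to get you 30-fold? No. Aging improves depth in cecal Guelph oocysts, but its consistency across batches and cleaning methods is not established, and most reads may still be unusable. The later improvement could reflect decaying contaminant DNA or easier lysis, and neither bleach nor harder grinding is a proven substitute.

Protect your single run by measuring the final extract with single-copy nuclear qPCR. Genome count times 0.06 pg, over total DNA mass, estimates the parasite fraction. Extract at week five and use that fraction to order reads with room to spare.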